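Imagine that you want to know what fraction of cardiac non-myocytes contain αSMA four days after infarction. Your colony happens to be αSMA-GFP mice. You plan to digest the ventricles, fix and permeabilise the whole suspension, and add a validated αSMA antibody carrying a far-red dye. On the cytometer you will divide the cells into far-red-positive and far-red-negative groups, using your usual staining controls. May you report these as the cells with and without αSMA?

Yes, you may. Some of you will have hesitated on hearing that mouse and that day together, so let us recall when there is trouble. It arises when GFP stands in for the protein. Four days after infarction, most green cells in these hearts contain αSMA, but about four in five cells containing αSMA are not green. That is why someone sorting live cells on the reporter would normally wait until day 10.

Now look at what defines our groups. It is an antibody against the protein, applied to the entire suspension. GFP plays no part in the decision. A cell that has made αSMA before its reporter lights up will stain. So will a vascular mural cell that never turns green, and it belongs in our count, because we asked about all non-myocytes. Whichever of those accounts for the reporter's misses, our measurement includes them.

So keep the day 4 harvest, set the far-red gate as usual, and report the antibody-positive count divided by the total number of non-myocytes.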